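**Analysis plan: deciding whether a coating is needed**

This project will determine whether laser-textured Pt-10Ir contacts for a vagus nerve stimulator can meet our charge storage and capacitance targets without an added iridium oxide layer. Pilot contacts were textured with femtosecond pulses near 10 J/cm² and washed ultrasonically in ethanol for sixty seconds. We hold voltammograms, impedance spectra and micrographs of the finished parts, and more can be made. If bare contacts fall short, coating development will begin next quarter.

**Basis for the decision.** Pilot values alone could trigger an unnecessary coating program. Sixty seconds of sonication can strip texture fragments reaching 5–10 µm, depressing both outcomes without obvious damage in final micrographs. We will decide using new contacts cleaned by CO₂ snow, which offers similar stability and usually better performance, although fragments of up to 2–4 µm are still lost.

**Groups.** At least three contacts each will be left uncleaned, sonicated, sprayed after lasing or sprayed during lasing. The nozzle will sit about 30° to the stage, and we will measure laser energy through the jet.

**Damage.** Because the penalty is not well established, we will image matched locations before and after cleaning and adopt the mildest spray that clears nanoparticles. Simultaneous spraying will be assessed across separate parts.

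**Stability.** We will compare micrographs before and after 45 cycles in phosphate-buffered saline (−0.6 to 0.8 V versus Ag/AgCl, 50 mV/s). Only groups changing much less than uncleaned contacts qualify.

**Rule.** Coating work proceeds if no qualifying group meets both targets, calculated as one-cycle ∫|I|dt and Randles capacitance per geometric area. Implanted lifetime requires separate assessment.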